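Macrophages in serum-free medium can swallow more bare polymer particles after a saturating dose of fucoidan, although it is added to block an uptake receptor. Nobody knows why. With protein-coated particles, this boost can offset the blockade and hide the receptor's role. In general, comparing treatment with vehicle measures all of a reagent's actions together.

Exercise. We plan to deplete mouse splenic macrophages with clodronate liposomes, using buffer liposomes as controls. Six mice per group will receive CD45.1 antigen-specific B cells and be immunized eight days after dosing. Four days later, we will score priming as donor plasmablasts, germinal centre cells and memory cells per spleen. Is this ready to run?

Solution. One difference is being read as one action, so any unadvertised action will distort it. Fucoidan can shift background uptake, and clodronate can shift the background number of B cells. Here the shift is downward, unexplained, and can outlast the eight-day wait. It would therefore exaggerate the macrophages' role, suggesting failed priming of every subset.

Amend the plan first. Findings vary among laboratories, so measure total splenic B cells with counting beads and present any loss as its own result. If the pool shrinks, divide each donor subset by total B cells in that spleen. Add unimmunized recipients of both treatments, the counterpart of bare particles. If their donor counts match despite host cell loss, keep counts. If their donor frequencies match, make the normalized values your main comparison.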